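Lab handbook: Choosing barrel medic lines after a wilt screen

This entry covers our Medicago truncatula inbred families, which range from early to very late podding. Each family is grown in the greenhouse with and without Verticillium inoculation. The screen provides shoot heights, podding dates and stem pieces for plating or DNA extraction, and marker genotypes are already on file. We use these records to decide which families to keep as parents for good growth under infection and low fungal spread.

Keeping the best-looking families assumes that good growth means little fungus, or at worst is unrelated to it. However, traits with separate QTL can still correlate through development time. In Arabidopsis, slow families can be both more stunted and less colonised, so choosing by appearance can mildly favour fungal spread. That direction rests on limited evidence and must be checked in medic.

1. Record D, days to first mature pod, in mock-inoculated plants. Infection can shift timing unequally among families.

2. Calculate H as mean inoculated height divided by mean control height. This prevents naturally short families from being scored as stunted.

3. Measure colonisation, C, when each family reaches the same stage, because shoot invasion can depend on flowering. The percentage of pieces yielding fungus detects light colonisation better, while quantitative PCR separates heavy infections better.

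4. Before choosing anything, multiply r(H,D) by r(C,D). This is the key step, because it gives the correlation expected from timing alone. If both were −0.55, you would expect about +0.3, with the least stunted families tending to hold more fungus. Opposite signs predict the reverse, and nearly uniform maturity leaves little indirect effect.

5. Calculate the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], to see what timing leaves unexplained. Bootstrap families for an interval. A remainder near zero fits a developmental explanation but does not establish cause.

6. Repeat in another season with shared reference lines, and analyse each run by itself. Stunting ranks can change even when colonisation ranks hold.

7. Map and select H and C separately, since neither substitutes for the other. Compare their loci with those for D, remembering that overlap may reflect linkage or pleiotropy. If H gives no reproducible loci, map inoculated height without the genetic dwarfs, and confirm that those loci are absent in controls, which guards against mapping ordinary stature.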